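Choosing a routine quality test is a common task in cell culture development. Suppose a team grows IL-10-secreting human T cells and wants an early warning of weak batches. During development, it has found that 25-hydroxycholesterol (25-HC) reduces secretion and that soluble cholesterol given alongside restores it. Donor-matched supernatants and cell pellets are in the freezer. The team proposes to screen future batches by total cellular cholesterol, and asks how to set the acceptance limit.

An acceptance limit is useful only if the measured quantity follows function. Here cholesterol was chosen on the assumption that it replaced a missing product while synthesis remained repressed. However, soluble cholesterol can reverse the repression of SREBP-2 target genes by 25-HC. Secretion may have returned because the whole pathway restarted, in which case a cholesterol assay could pass poor batches.

The first and most important task is to examine the rescued cells. Obtain RNA from each donor's vehicle, oxysterol, cholesterol and combined cultures, and measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. With ΔCt defined as target Ct minus reference Ct, relative expression is the sample's 2^(−ΔCt) divided by that of its own vehicle control.

The second task is interpretation. Persistent repression alongside normal secretion indicates probable bypass, making cholesterol a plausible marker. Recovery of both shows only that cholesterol counteracted 25-HC. It does not separate replenishment from resumed synthesis or neutralisation, and it gives no basis for a cholesterol limit.

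Third, create weak cultures by an independent route, using an atorvastatin series centred on 5 µM in the presence and absence of 250 µM mevalonate. Reversal by mevalonate supports a need for pathway activity. The same supplement may fail against 25-HC, which also suppresses later enzymes.

Fourth, look for branch products that might be better markers. Compare prenyltransferase inhibitors with the statin, and offer statin-treated cells farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol. For IL-10, expect these tests to be negative.

Fifth, measure cholesterol in the weakened cultures. Statins can reduce IL-10 without an evident fall in the total, although the evidence is slight and does not cover 25-HC or separate membrane pools.

If secretion follows the transcripts, evaluate them as candidate markers against actual batch performance. They do not measure synthesis rates, which require isotope tracing. Keep serum lipids consistent, since supply may also matter, and recheck the combined treatment after any change of formulation or culture duration.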